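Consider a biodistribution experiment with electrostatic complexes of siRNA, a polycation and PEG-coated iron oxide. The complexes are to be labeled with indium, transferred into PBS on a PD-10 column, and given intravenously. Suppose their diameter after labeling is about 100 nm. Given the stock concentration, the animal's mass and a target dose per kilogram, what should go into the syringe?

Begin with the amount required. An animal of mass M receiving a dose D per kilogram needs D × M of material. At concentration C, that occupies a volume D × M / C. For this to deliver the intended dose of small particles, both the size and C must describe the liquid injected.

Follow the size first. The 100 nm reading is taken before the column. After desalting in PBS, the main population is still small, but a micron-scale population accompanies it. This is known for one PEG-coated iron oxide platform labeled with nonradioactive indium, which stands in chemically for indium-111. Radiochemical purity cannot reveal the change, since metal bound to an aggregate still counts as bound. Injecting the pool therefore risks trapping aggregates in lung capillaries.

The two populations differ enough in size for a pore to fall between them. It follows that the pooled fractions should go through a sterile 0.22 µm membrane, for which PVDF is suitable. A single population near 80 nm remains.

Now follow the concentration. Labeling adds liquid, elution adds more, pooling leaves some material behind, and the filter returns about 80% of what reaches it. Thus:

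Filtrate concentration = stock concentration × overall fraction recovered × stock volume used / filtrate volume.

The result can be around one twentieth of the stock concentration, depending on the volumes and fractions chosen. Correcting only for the filter would miss most of that drop, so C has to be measured at the end.

To do so, prepare known dilutions of the same dye-labeled particles, plot their fluorescence, and read the filtrate against the curve. This tracks the carrier, so it gives siRNA indirectly and would miss selective cargo loss.

Substitution gives:

Injection volume = D × M / measured filtrate concentration.

Check that this volume is allowed for the animal and holds enough activity to measure, then draw it from the filtrate.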